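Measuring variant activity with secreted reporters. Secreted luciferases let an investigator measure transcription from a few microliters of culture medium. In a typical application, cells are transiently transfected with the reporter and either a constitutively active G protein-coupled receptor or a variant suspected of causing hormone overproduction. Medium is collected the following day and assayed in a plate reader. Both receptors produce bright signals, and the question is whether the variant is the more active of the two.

A bright signal does not guarantee an informative comparison. As overexpressed receptor builds up, the response it drives can approach a maximum. The stronger receptor arrives first, but the weaker follows, and an overnight collection may largely reflect the hours when both were producing reporter at the same rate. A severalfold difference can then shrink toward none, despite the many steps between membrane and nucleus.

The remedy is to measure before this happens. Begin sampling around 9 hours after transfection, and continue at equal intervals, replacing the medium each time. Replacement matters because accumulated enzyme keeps rising even after its production has plateaued. Where only next-day sampling is practical, prepare a doubling series of receptor plasmid from about 6 ng per well of a 24-well plate, balanced with neutral DNA.

For each interval and dose, calculate (variant/control) divided by (wild type/control). Rely on conditions where both outputs exceed control and can still increase, and verify equal receptor abundance there. Nine hours is not an established optimum, so let the successive samples locate the window for each cell line and reporter.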